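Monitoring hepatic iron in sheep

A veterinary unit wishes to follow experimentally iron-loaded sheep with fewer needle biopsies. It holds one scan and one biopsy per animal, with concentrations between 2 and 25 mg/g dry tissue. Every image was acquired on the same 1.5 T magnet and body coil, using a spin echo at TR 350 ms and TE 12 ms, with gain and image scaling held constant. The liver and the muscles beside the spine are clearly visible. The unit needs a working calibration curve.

An internal reference is useful only when it removes more variation than it introduces. Liver intensity is conventionally divided by muscle intensity, yet an unchanging acquisition offers little scaling variation to remove. The quotient still inherits differences in muscle, which may matter more at short TR because muscle gives a weak signal there. Liver intensity alone is therefore the better starting point.

For each sheep, take the mean, S, of about one square centimetre of even, vessel-free liver on a central slice. Record a similar patch of paraspinal muscle for comparison. Use Passing–Bablok regression to fit ln(iron) = a + b × S, without transforming S. The slope should be negative, and exponentiating the fitted value gives the concentration.

This preference rests on sparse minipig evidence and needs validation in sheep. Fit the ratio in the same way, predict each animal with its own data excluded, and retain muscle only if percentage errors shrink. Monitor stability with a phantom, as the raw calibration will not survive a change of gain, coil, scaling or scanner.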